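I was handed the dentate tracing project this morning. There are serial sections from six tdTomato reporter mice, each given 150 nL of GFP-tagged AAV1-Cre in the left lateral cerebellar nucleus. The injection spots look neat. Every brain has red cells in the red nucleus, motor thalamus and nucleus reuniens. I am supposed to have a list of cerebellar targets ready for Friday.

I should examine the whole left parabrachial nucleus before listing reuniens. Virus can infect it despite neat spots, probably by following the superior cerebellar peduncle, and it projects to reuniens. Six matching brains could simply share one leak.

I'll image nuclear GFP there, in the injection core and in ventrolateral thalamus at one exposure. Dim parabrachial nuclei fit transsynaptic labeling, while core-like ones suggest infection. I'll drop mice with substantial infection or dense amygdala fibers and note traces in the rest. Reuniens stays unresolved until retrograde tracing supports it.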